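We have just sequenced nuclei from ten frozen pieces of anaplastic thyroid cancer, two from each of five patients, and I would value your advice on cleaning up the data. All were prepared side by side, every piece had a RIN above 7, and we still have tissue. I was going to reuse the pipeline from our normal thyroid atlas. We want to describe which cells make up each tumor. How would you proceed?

Change the atlas pipeline's mitochondrial threshold, which is probably near 5%, to roughly 50%. Cell death is part of this disease, and affected regions can yield mitochondria-rich nuclear profiles despite good RNA. The old setting might delete most of a piece and make it look nearly cancer-free.

Keep ambient correction, doublet removal and floors near 500 UMIs and 300 genes. Score nuclei as 100 × mitochondrial UMIs / total UMIs, and list what each piece would lose at 5%, 10% and 20%. Cluster after regressing that score out in SCTransform, initially without integration.

Should a high-scoring cluster remain, analyze it separately for lineage, proliferation and inferred copy number. Missing malignant cells may well be there.

Then stain adjacent tissue for cleaved caspase-3, or look for a distinct mitochondria-rich territory by spatial transcriptomics. Either supports death that preceded isolation. Preserve populations with such support, and remove low-complexity groups you cannot identify.

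Support for exactly 50% is limited, so calculate tumor composition with those nuclei included and again without them.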